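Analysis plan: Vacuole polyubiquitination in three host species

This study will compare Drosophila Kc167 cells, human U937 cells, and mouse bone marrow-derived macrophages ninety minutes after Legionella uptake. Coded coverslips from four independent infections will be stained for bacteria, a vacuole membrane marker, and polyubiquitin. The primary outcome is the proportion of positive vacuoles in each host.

Before comparing hosts, we will require clear separation of wild-type and dotA vacuoles in intact cells of each type. Otherwise, cytosolic polyubiquitin could conceal rings and create a reproducible but false species difference. Background will be inspected under uniform, unsaturated acquisition settings.

We anticipate that mouse and U937 cells will pass, with wild-type positivity near 55–80%. Local verification is nevertheless required of anyone following this plan, because evidence for masking is inconsistent in U937 and unconfirmed in Kc167.

If all hosts pass, intact-cell counts will be final. We will score at least 100 marker-defined vacuoles per replicate using a dotA-derived threshold.

If bright cytosol obscures any positive control, that result will be reported as not reliably assessable in intact cells. All hosts will then undergo gentle, detergent-free breakage with protease and deubiquitinase inhibitors, and vacuoles from postnuclear supernatants will be stained on coverslips. Acceptance will require stable scores in low-background cells and negative dotA controls.

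A difference abolished by isolation will be interpreted as probable masking. A persistent difference will prompt checks of timing, damage, ubiquitination, and selective vacuole loss.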